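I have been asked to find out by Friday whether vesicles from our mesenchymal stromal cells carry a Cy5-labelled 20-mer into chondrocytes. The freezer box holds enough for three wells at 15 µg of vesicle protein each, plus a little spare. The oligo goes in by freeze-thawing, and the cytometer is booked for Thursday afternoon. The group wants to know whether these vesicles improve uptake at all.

A rushed answer could call these vesicles inactive when they never reached the cells. My reflex is to ultracentrifuge away free oligo, but at 15 µg one spin can remove nearly all vesicle-associated signal. The evidence for that is limited, but I haven't verified our recovery, so I'll skip the spin. Each well gets its entire loading mixture. Control wells get the same total oligo and buffer without vesicles, so 1 nmol in 250 µL gives 4 µM in both. After four hours I'll wash the cells and report mixture fluorescence minus control fluorescence.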